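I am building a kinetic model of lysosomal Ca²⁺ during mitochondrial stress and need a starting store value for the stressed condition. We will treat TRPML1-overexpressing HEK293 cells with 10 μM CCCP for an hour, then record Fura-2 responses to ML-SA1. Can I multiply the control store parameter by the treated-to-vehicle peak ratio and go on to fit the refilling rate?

Scaling the store by the agonist peak treats channel behaviour as constant, and your refilling fit would inherit the error. Under your conditions the ML-SA1 peak grows, while the response to GPN, which releases lysosomal Ca²⁺ without TRPML1, shrinks. You would raise the parameter when the rough store proxy points down. Channels sensitized by reactive oxygen species are the likely source of the extra signal.

Collect both responses for CCCP and vehicle, with each probe on a separate sister coverslip to prevent cross-depletion. Record Fura-2 in Ca²⁺-free solution plus 1 mM EGTA. Calculate a treated-to-vehicle ratio for each probe.

Use the GPN ratio only as a provisional guide, since this pairing has not been benchmarked against direct store measurements. Fit refilling over a range of starting values, and let channel gating vary separately.

Do not assign the GPN decrease to a TRPML1 leak term, because channel-independent loss can produce the same pattern. Add that mechanism as established only once you show that luminal Ca²⁺ falls and that the fall needs TRPML1 activity.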